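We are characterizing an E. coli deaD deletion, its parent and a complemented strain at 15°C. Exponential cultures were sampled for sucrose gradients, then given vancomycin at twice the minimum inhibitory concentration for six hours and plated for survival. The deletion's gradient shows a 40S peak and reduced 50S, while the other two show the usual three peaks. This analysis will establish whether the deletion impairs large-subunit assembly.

About a doubling in vancomycin at this temperature can add a 40S particle, possibly through lysis, that could be confused with a precursor. Here the gradient samples were taken before dosing, so the antibiotic cannot have contributed.

We will therefore analyze the profiles normally. We will subtract the baseline, express each peak as a fraction of total ribosomal A260, and compare strains across biological replicates. Increased 40S with reduced 50S, reversed by restoring this known assembly factor, will be reported as a large-subunit assembly defect. Survival will be analyzed separately.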